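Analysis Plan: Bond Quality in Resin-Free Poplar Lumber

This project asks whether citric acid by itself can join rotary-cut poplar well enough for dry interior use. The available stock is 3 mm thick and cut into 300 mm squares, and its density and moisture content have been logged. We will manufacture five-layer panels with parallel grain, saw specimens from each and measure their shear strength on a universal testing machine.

The primary assessment will concern joints treated on one side only. Although treating both sides seems more thorough, it can split the laminate and wrongly suggest that the acid cannot bond poplar.

Counting upward, layers one to four will each have 12.1 g of 50% aqueous acid sprayed on top, equivalent to 134 g/m². All undersides and layer five will stay clean. Sheets will be marked, oven-dried for six hours at 60 °C and assembled without turning any over. We will press at 180 °C through four stages: 1.5 MPa (5 minutes), 3.0 MPa (10 minutes), 1.5 MPa (2.5 minutes) and 0.5 MPa (2.5 minutes).

Each panel will count as one replicate. We will compare its mean dry shear with 1 N/mm² and report all delamination, including pieces lost during sawing.

The disadvantage of two coatings is known only qualitatively and might reflect excess acid. Secondary panels with 67 or 134 g/m² on both mating faces, otherwise made identically, will distinguish dose from placement.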